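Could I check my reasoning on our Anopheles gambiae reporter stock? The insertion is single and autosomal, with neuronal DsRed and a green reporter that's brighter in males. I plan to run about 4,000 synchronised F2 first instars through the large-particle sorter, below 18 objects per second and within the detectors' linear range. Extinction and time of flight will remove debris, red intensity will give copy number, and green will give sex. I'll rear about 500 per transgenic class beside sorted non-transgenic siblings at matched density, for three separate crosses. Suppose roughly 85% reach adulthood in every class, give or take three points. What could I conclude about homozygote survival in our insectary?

You could conclude that homozygotes survive from first instar to adulthood about as well as their heterozygous and non-transgenic siblings under your insectary conditions. A cost of a few percentage points could still be hiding in there, but a substantial one couldn't.

With 500 larvae and 85% survival, the binomial standard error is roughly 1.6 points per class per cross, so a scatter of three points either way is about what sampling and a little tray variation would give. Pooling three crosses puts the 95% interval on a difference between classes at roughly three points either way, somewhat wider once you allow for variation among trays and crosses. A drop to 75% would stand out clearly.

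The thing I'd wonder about is whether the sorter could mix heterozygotes into the homozygous gate and dilute a real cost. It would take a lot of mixing, though. If homozygotes really survived at 75% and a tenth of that gate were heterozygotes, you'd still see about 76%. Your larvae are synchronised and the detectors are in their linear range, so one and two copies should form separate red clouds about twofold apart. Because red gives you copy number, you can read sex from green within each class. The comparison is fair in other respects too, since all the classes are siblings, pass through the same sorter and grow at the same density.

Your measurement starts at hatched larvae and ends at emergence, so that's the interval to name when you report it. The sort also gives you the starting genotype counts, which should be near 1,000, 2,000 and 1,000 if homozygotes reach hatching normally. For rearing purposes, I'd plan on about 85 adults per 100 homozygous first instars, just as for the other classes.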